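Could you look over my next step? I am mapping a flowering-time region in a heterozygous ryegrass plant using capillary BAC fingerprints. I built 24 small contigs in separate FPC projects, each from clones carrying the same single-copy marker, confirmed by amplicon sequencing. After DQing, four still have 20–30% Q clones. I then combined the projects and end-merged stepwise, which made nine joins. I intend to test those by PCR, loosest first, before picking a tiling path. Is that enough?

Go ahead and test the nine joins as you propose. They are the only connections in your map that rest on fingerprints alone.

Leftover questionable (Q) clones are a concern when a whole library is assembled together. Repeats can then unite unrelated loci so strongly that the DQer cannot separate them, leaving a Q-rich chimera. Even there, labs differ on how useful the sign is, and you would need to check it with anchors. Each of your starting contigs, however, was built only from clones sharing one verified single-copy locus. There was no unrelated region for it to join, so those four need no special search.

For each merge, design a single-copy assay from a clone end lying inside the proposed overlap. Run it on at least two clones from each side where coverage allows, with a water control and an unrelated BAC. Check also that the joined markers are neighbours on your genetic map.

Keep supported merges and reopen the others. Then choose your tiling path, favouring clones with clean fingerprints.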